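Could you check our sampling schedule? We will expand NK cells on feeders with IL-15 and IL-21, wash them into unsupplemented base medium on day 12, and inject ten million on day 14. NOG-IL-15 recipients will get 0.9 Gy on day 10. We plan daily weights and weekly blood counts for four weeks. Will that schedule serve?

Many would worry about the cells dying for lack of support, but your mice make human IL-15.

The other question with cultured cells is what state they bring along. NK cells stimulated right up to transfer can cause donor-dependent weight loss within two days, removing animals before their first bleed. That requires the activation to persist until injection.

Your day 12 wash already provides two days without cytokines, the best-documented way to let it subside while retaining engraftment, and your irradiation is suitably light. Laboratories' results are mixed, but your routine weights will show whether it holds for you. Keep the schedule, with no additional recovery period, and expect counts to peak around days 7–14.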